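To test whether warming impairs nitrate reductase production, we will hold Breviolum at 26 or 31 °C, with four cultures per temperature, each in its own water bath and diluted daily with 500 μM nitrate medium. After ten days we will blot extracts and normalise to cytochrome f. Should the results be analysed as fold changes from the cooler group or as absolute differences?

Pseudoreplication is the familiar objection to temperature experiments, and the separate baths answer it.

Either analysis seeks a fall from a control value that is presumed high because the cells need the protein. Continuously supplied cells may meet that need with barely detectable amounts, leaving no room to see a decline. This is probably why nitrate-maintained Breviolum gives weak or absent bands. Your fold changes would divide by noise, and your differences could conceal real impairment.

Blank lanes here would indicate neither technical failure nor halted assimilation, so measure production when it is induced. At both temperatures, make the last four days nitrogen-free, take a baseline, then supply 500 μM nitrate without ammonium under about 150 μmol photons per square metre per second. Extract promptly at three and six hours. Once the cooler cultures show a reproducible band, and you have checked that warming leaves cytochrome f steady, compare each culture's absolute rise over its own baseline.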